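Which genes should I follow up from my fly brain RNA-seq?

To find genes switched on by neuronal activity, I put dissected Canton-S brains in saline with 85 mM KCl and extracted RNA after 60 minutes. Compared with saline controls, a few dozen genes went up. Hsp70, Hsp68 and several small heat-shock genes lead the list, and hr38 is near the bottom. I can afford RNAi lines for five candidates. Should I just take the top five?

Your harvest came after only 60 minutes of KCl, when stress genes typically dominate and hr38 has barely risen. Potassium induces activity genes in dissected brains more slowly than optogenetic or thermogenetic firing does, so depolarization may have worked while your ranking still misleads. Before ordering lines, repeat with 90 minutes of continuous KCl and immediate lysis, alongside time-matched saline and fresh brains. Expect stronger hr38 and sr and a longer list. The peak time is not established, so add 120 minutes if you can, then choose from the new ranking.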